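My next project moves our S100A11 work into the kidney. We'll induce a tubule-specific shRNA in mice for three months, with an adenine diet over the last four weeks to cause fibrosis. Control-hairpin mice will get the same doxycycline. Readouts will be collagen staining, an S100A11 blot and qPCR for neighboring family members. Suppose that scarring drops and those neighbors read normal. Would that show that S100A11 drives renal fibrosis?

The argument would depend on nothing else having been depleted over three months, yet the target is the only protein I'd have measured. Tissue has time to adjust during a long knockdown, and adjustments made after transcription are invisible to qPCR. A double deficiency can thus pass for a single one.

Liver gives me a particular suspect. There, lasting S100A11 knockdown can strip away part of the S100A10 protein despite normal mRNA, and S100A10 silencing is enough to reduce diet-induced fibrosis. If both things hold in kidney, I'd exaggerate S100A11's importance. I can't assume that either does. The coupling rests on one liver model, its mechanism is unknown, and labs get conflicting results for S100A10 even on liver fat.

The way to settle it is to measure S100A10 protein in the treated kidneys, since a quick tubule-cell transfection could miss the loss just as short hepatocyte cultures do. I'll blot S100A11 and S100A10 with paralog-specific antibodies, beside RT-qPCR from the same samples, starting with eight mice per group. One harvest will come at a month, before adenine injury complicates the comparison, and another at the end.

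If S100A10 holds, this alternative goes away. If it slips, I'll knock it down alone to a comparable level to see what it does in this model, and restore it during S100A11 knockdown. Until then, my conclusion would read "the knockdown treatment reduced renal fibrosis."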